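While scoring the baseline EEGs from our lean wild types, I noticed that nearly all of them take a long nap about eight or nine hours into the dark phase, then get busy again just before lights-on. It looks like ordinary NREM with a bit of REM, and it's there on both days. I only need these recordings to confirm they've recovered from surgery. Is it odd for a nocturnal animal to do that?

No, that's normal. It's usually called the siesta, and it is especially clear in C57BL/6 mice. Sleep pressure builds during the long stretch of activity early in the night, they sleep some of it off in the second half, and then they become active again around lights-on. Mostly NREM with a little REM is just what you'd expect.

Seeing it at the same time on both days is reassuring, since it suggests their daily rhythm is intact. To sign off on recovery, I'd check that:

1. They sleep mainly in the light phase, roughly 55 to 70 percent of it versus 20 to 40 percent of the dark, with similar totals on both days.
2. The signals are stable, with clear delta in NREM and theta with low muscle tone in REM.
3. Weight is stable and near its presurgical value, allowing for the implant, and they are grooming and nesting, with clean wounds.

If those hold and they're at least a week or so past surgery, go ahead with the experiment. Keep the scored files as baselines, and schedule any nighttime cage checks away from the nap so you don't cut it short.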